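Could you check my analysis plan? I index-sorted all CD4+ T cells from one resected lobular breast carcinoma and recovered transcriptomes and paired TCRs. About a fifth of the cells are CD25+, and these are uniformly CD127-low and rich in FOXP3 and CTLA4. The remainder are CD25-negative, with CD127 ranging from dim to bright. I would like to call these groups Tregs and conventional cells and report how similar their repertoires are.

Your two groups are appropriate. Breast tumors need a third group when they contain CD25+CD127+ cells, which can resemble activated Tregs and share clones with them. Counting those cells as conventional can inflate the overlap. All your CD25+ cells are CD127-low, however, and you collected the whole CD4+ gate, so no such population has been pooled or discarded. The bright CD127 on your CD25-negative cells also shows that the stain worked.

Go ahead and define clones by their paired alpha and beta sequences. Divide each clone's cell count by the number of cells with a usable TCR in that group, giving p for Tregs and q for conventional cells. Calculate the Morisita–Horn similarity as 2Σpq / (Σp² + Σq²), summing over all clones. Then add up p for the shared clones to show what fraction of Tregs they represent.

As usual, give the cell numbers and inspect the index values of any shared clone that depends on one cell near the gate boundary. You can report the result as this tumor's Treg–conventional overlap.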